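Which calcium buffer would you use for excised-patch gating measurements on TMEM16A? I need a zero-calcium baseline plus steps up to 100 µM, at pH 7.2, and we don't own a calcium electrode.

I'd use EGTA for the baseline and steps up to about 1 µM, HEDTA from there to about 20 µM, and unbuffered calcium chloride for 50 and 100 µM. No single chelator covers your range: at pH 7.2, the apparent dissociation constants are roughly 150 nM for EGTA and a few micromolar for HEDTA.

Start with 140 mM NaCl or NMDG chloride and 10 mM HEPES, adding 5 mM chelator to the buffered solutions. For zero calcium, use EGTA with no added calcium. Calculate the other additions in MaxChelator at your temperature and ionic strength, use a commercial calcium chloride standard, and leave out magnesium, which binds HEDTA. Adjust pH after adding calcium, because an error of 0.1 unit shifts free calcium in EGTA by about 60%.

Without an electrode, your weakest points are near 1 µM, where small errors in EGTA purity matter most. Make that concentration in both buffers and compare them on one patch, and report concentrations as calculated. NTA is a good option if you want the top steps buffered, while dibromo-BAPTA suits detailed work around 0.5 to 5 µM and is less sensitive to pH.

TMEM16A runs down after excision, especially in high calcium, so keep steps brief and bracket them with a saturating reference. Flush shared tubing well, since chelator carryover depletes the unbuffered solutions.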